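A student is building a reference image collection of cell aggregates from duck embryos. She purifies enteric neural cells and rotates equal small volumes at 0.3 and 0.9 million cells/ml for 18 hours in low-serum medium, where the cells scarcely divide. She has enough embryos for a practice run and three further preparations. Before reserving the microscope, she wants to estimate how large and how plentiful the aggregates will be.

Question 1. What should she expect from the denser suspension?

She should provisionally expect smaller aggregates, and more than three times as many. Reasoning from collisions predicts larger ones, while reasoning from self-limiting growth predicts an unchanged size. Both are likely to overstate diameter and understate number. Crest cells form a poorly adhesive shell around the neurons, so if crowding starts many clusters together, they may run out of free cells and remain separate. This mechanism is unproven, and the expectation comes from quail work in a single laboratory. Her practice run must establish whether, and how far, duck aggregates get smaller.

Question 2. How can she turn diameters into an expected count?

She can conserve cells. With equal volumes and packing, N2/N1 = (C2/C1) × (f2/f1) × mean(d1³)/mean(d2³). N stands for aggregate number, C for starting density, f for the incorporated fraction and d for diameter. She must cube each diameter before averaging. Supposing all diameters were 15% smaller and incorporation stayed equal, the ratio would be 3/0.85³, or about five.

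Question 3. How should she collect and check the images?

She should set densities after the cells recover from sorting, then hold time, speed and cell composition constant. Inclusion rules must be written beforehand, with small or loose clusters tallied separately so that a shift downward stays visible.

To measure size, she lets aggregates sink for five minutes, places the lowest 20 µl in a non-adhesive dish and swirls them inward. The dense sample determines magnification, starting from 20× phase contrast. The sparse sample determines field number, which is at least 50 divided by its practice count per field. Totals require tiling everything, because swirled fields exaggerate abundance.

Finally, she checks that her independent preparations agree. Smaller aggregates without a disproportionate gain in number should send her looking for dead or free cells.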